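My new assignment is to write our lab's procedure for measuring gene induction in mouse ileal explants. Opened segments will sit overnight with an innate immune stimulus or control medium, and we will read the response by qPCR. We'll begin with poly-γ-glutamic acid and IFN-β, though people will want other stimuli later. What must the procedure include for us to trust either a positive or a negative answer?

Above all, it must stop us from throwing out the medium. Explants can lose villi into it, and after a night with this polymer, those villi show increased IFN-β mRNA. The wall and Peyer's patches show no clear increase, so lifting out the segment alone would hand us a false negative.

I think the responding cells most likely just leave along with the villi. If villi still attached at harvest proved silent while detached ones from the same well responded, I'd give more weight to detachment itself letting the stimulus in.

These are the steps I'll write down.

1. We cut 1-cm distal segments and sort them by whether they carry a patch. Treated and control partners share a mouse and a type, since villi from both types respond but those from patch-bearing segments respond more.
2. At harvest, we gently rinse the segment and well with cold PBS and pool the rinses with the medium.
3. We provisionally spin at 500 × g for 5 minutes at 4 °C. Finding villi in the supernatant under the microscope would make me revise those settings.
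4. We lyse the pellet right away and homogenize the segment in another tube.
5. We compare pellet RNA yield and integrity between groups, in case treatment affects how many villi detach or survive.
6. We calculate ΔCq = Cq(target) − Cq(reference), followed by 2^−(treated ΔCq − control ΔCq), keeping fractions and segment types apart.

I won't make this a pellet-only procedure, because patches outdo villi early in murine norovirus infection. Nor can receptor staining choose for me: patches have plenty of TLR4-positive cells yet show no clear overnight response to this TLR4 agonist.

For each new stimulus, we'll compare fractions at about 4 hours and at our endpoint. A segment response as good as the pellet's would persuade me to skip the pellet at that time. Until then, every well gets two tubes.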